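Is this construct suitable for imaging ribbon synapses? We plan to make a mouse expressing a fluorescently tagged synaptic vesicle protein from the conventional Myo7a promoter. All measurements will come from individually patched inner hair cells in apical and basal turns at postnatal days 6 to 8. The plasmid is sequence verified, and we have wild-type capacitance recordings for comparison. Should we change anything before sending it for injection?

Go ahead with the construct you have. The conventional Myo7a promoter is a reasonable choice for these recordings.

It causes trouble when an experiment depends on outer hair cells. The fragment mirrors the canonical isoform alone, so it drives those cells weakly at the apex and hardly at all at the base, where their MYO7A seems to come from a different transcript. You are recording only from inner hair cells. There, the canonical isoform supplies most of the MYO7A and the promoter is strongly active. Working in the basal turn does not change that.

Screen founders as you would for any transgene, since insertion site and copy number can affect expression. At days 6 to 8, confirm that inner hair cells fluoresce in both turns and that the fusion protein localizes properly. Then compare capacitance responses with your wild-type recordings to check that the tag leaves release intact.

You may also see signal in vestibular hair cells and some apical outer hair cells. That will not interfere with measurements from single, identified cells.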